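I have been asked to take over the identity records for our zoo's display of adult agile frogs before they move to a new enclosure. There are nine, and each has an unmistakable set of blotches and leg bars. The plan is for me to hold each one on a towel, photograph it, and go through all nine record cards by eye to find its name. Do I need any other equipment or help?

My concern would be software ranking. When HotSpotter searches hundreds of indoor agile frog pictures from one season, dry handling sometimes leaves the right animal below first place. For that job I would want a helper holding each frog underwater, legs drawn back, over a plain background.

But I will be looking through every card myself, and these nine frogs are unmistakable. There is no shortlist for the correct card to drop off, so a basin and a helper would gain me nothing. I will photograph them on the towel and match them by eye.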